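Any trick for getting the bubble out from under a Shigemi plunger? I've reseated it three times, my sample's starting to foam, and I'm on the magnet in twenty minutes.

Stop reseating it, because each plunge whips in more air. Take the plunger out and spin the tube gently for a minute in a hand centrifuge, or at about 100 to 200 g in a padded holder with room for the tube to swing. That should collapse the foam. If you can't spin it, stand it upright for five minutes and draw off the remaining froth with a long pipette.

Then lower the plunger slowly until it meets the liquid. Tilt the tube to about 45 degrees and tap until the bubble sits at the edge of the plunger face, then give a short, firm push with a slight twist to send it up the side. Bring the tube upright and ease the plunger back to your sample height, keeping a few millimeters of liquid above its bottom edge so air can't get back in. Fix it with Parafilm before letting go, since a slipping plunger often brings the bubble back. If you haven't enough liquid for that seal, add 20 to 30 µL of matching buffer.

If it's still there with five minutes left, a pinhead bubble at the edge is usually tolerable for a routine HSQC, so shim and check the water line. For a large one, move the sample to an ordinary 5 mm tube and make it up to 500 µL with buffer containing D2O, accepting the weaker signal.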